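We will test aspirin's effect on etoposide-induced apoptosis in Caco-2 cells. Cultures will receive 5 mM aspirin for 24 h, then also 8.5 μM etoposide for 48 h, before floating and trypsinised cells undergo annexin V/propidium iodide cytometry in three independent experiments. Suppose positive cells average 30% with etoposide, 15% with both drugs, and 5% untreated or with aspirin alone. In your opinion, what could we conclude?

You could conclude that 5 mM aspirin reduces etoposide-induced cell death at 48 h, provided the three experiments agree. Death above background falls from 25 to 10 percentage points, a reduction of about 60%.

Aspirin alone leaves the baseline unchanged, and collecting floating cells means that detached, dying cells are counted. A fall in annexin-positive, propidium iodide-negative cells would support an effect on apoptosis specifically.

Might aspirin merely postpone death? It could, since DNA-damaged cells can die over several days, but a delay would still be a real reduction at the time measured. The distinction matters if you go on to claim lasting survival, which would require drug washout and a colony-forming assay.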